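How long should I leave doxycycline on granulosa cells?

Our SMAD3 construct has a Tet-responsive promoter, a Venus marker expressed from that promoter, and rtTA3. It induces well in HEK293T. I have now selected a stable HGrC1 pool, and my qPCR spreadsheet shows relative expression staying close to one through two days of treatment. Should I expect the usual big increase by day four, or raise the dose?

Neither change is likely to give you a big increase. Your SMAD3 was probably high before treatment, so start by looking for Venus in an untreated well.

Unlike ordinary HEK293T, HGrC1 makes tTA, a leftover of the Tet-Off system used to immortalize it. This activator occupies Tet operators when doxycycline is absent. Adding the drug removes tTA and recruits rtTA3, so transcription continues under a different protein. Expecting the usual 10- to 100-fold rise can put you off by one or two orders of magnitude. Expression without drug is documented in HGrC1, although the nearly flat time course is an inference that you should verify.

1. Go back to the raw data. For matched treated and untreated wells at 0, 24 and 48 hours, find ΔCt = transgene Ct − reference Ct. Fold induction is 2^(untreated ΔCt − treated ΔCt). Your spreadsheet sets the baseline to one however much RNA it contains. Plenty of transcript and visible Venus suggest an already active promoter. Very little transcript would send me looking for failed delivery or activation.

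2. Get your stock's engineering history, including all introduced regulators and the promoters running its immortalizing genes.

3. Put a Tet-responsive reporter without rtTA into parental HGrC1. Resident tTA should give strong output that drops on treatment. Use parental cells for a tTA PCR as well, because your pool contains its close relative rtTA3.

4. Run parental growth curves with and without doxycycline. Losing tTA activity may turn down immortalizing genes and change proliferation regardless of SMAD3.

5. Once tTA is confirmed, decide whether you need a switch. If so, use cumate, transient transfection or a tTA-free line. Otherwise, isolate several clones as constitutive expressers and compare them with Venus-only clones selected the same way.

Don't buy tetracycline-free serum to solve this, since it leaves tTA fully on. Reserve the word "uninduced" for samples expressing a small fraction of the induced level.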